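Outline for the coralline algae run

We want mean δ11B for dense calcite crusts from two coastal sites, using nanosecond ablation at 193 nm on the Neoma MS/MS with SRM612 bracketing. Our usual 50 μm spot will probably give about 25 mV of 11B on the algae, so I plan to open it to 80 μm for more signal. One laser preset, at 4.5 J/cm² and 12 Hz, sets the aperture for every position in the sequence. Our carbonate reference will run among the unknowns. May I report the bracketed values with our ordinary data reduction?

Go ahead at 80 μm and reduce the data as usual. Widening a beam causes trouble on this instrument when the carbonate spot becomes larger than the spot on the bracketing glass. Measured δ11B then rises, although a plasma-loading model predicts a fall. In your sequence, one preset controls every position, so the glass spot grows with the algal spot and that mismatch never arises. With both at 80 μm and your laser settings, expect means to agree with reference values within uncertainty.

The run can follow the normal routine.

1. Change the preset to 80 μm before the first glass measurement, leaving the fluence and repetition rate as they are.
2. Place the spots on clean, solid calcite, and collect gas blanks and glass brackets in the usual order.
3. Look at the first algal signals. The new spot has about two and a half times the area of the old one, so you should comfortably pass 40 mV of 11B. From about that level, reproducibility is typically better than 1‰.
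4. Subtract the blanks and divide each sample's 11B/10B by the mean ratio of the glass on either side. Calling that quotient Q, calculate sample δ11B = Q × (1000 + accepted glass δ11B) − 1000, with both δ values in per mil.
5. Process the carbonate reference in the same way and compare its mean with its accepted value, as in any session.
6. Calculate the mean and uncertainty for each site, treating separate crusts as the replicates, and record the laser conditions with the results.

There is no beam-size correction to apply, and staying at 50 μm would only cost you signal and precision. The plan is approved as written, so make the change and report the ordinary bracketed values.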